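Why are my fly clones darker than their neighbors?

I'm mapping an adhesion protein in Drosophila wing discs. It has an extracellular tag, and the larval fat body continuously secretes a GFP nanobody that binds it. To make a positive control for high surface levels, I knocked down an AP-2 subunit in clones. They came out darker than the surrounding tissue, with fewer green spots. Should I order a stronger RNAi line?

Your RNAi may be working well. The neighboring cells have been swallowing labeled protein for days, and GFP does not necessarily go dark on arrival. Their brightness can mostly reflect protein that used to be on the surface. Clones with little uptake lose that contribution. As an illustration, one unit outside plus four inside outshines three outside and none inside.

Start by finding where the neighbors' light comes from. Sum the spots and the membrane signal separately through the stack, then check the spots against Rab7 and AP-2, since surface clusters also look punctate. Do this yourself, because the evidence for internal dominance is limited and comes from another system.

Next, compare total green and spot density across clone borders. If the spots are endosomes and both measures drop, reduced uptake is the leading explanation. Bright neighbors show that nanobody is available, while an endogenous cytoplasmic red tag will reveal reduced expression or retention.

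For your surface control, stain unpermeabilized discs on ice, using larvae without the nanobody transgene. Those clones may well be brighter.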